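It is easy to assume that the labelled carbon dioxide in a poisoned sediment sample was all made before the poison went in. Yet microbes sometimes survive even mercuric chloride, for unknown reasons, and keep respiring leftover labelled sugar in the stored vial, inflating the reading.

Refrigerated respiratory syncytial virus can mislead too. Within days, most of its fusion protein snaps irreversibly into another shape. The protein is still there, but antibodies specific for its original shape barely bind. In both cases, a step trusted to halt change lets it continue.

Consider a typical booking on our Luminex reader.

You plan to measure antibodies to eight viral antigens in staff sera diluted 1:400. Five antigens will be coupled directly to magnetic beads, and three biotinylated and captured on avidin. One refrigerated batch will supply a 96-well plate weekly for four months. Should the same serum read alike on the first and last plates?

Here too, prepared material waits a long time, and cold only slows its reactions. Your refrigerator corresponds to the poison, and your antigens to the shape-shifting protein. Expect less stable antigens, especially biotinylated ones, to drift within weeks, probably because the proteins alter. The parallels can't give the direction: some bead signals rise and others fall. Late donors could seem more or less immune than they are, and no plate-wide correction will fix that.

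Coupled beads, including avidin-captured ones, tolerate one freeze-thaw in ordinary storage buffer. Immediately after coupling and blocking, freeze single-use aliquots of 60,000 beads per region at −80°C, protected from light. After 24 hours, compare a thawed set with a refrigerated one on diluted positive serum, looking for variation below about 10%. Long-term evidence is thin, so run freshly thawed control serum on every plate, and never refreeze an aliquot.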